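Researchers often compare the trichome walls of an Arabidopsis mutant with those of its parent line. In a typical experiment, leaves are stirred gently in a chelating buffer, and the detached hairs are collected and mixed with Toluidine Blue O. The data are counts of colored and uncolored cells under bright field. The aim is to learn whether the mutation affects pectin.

**What is the customary approach, and where does it fail?**

People stain for a few minutes, as for sections, and call pale cells pectin-poor. Yet most gently stirred trichomes are still faint or clear then, and turn pinkish purple by an hour. Vortexed ones color within five minutes, probably because damage opens the wall, though this has not been proved. An early difference between genotypes could therefore reflect fragility or permeability.

**How should the incubation be set?**

Allow at least an hour in darkness, starting with 0.01% final dye. That duration rests on qualitative observations, so check aliquots of each genotype after 5, 30, 60 and 120 minutes. Pick a time when positives are no longer increasing in either, and apply it to every sample.

**How should cells that remain pale be interpreted?**

Use a vortexed aliquot to verify the dye, and test the pale preparation with Ruthenium Red. Red walls mean that pectin is there and the Toluidine Blue O conditions need adjusting. Weakness with both stains suggests depletion, which should be confirmed chemically.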